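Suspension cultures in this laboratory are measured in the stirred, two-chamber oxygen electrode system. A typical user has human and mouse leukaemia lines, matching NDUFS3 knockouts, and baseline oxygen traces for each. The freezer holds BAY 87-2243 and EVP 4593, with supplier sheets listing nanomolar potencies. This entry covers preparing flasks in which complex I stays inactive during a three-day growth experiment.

Find the lowest concentration that abolishes uncoupled respiration in each line before treating any flasks. A supplier's potency can fall a hundredfold short of that concentration.

1. Plan a broad series. For BAY 87-2243, bracket 1 µM in human cells and reach at least 20 µM in mouse cells. For EVP 4593, which appears to vary less, bracket 100–200 nM. These culture starting points rest on few lines, so your traces decide.
2. Titrate FCCP separately, because either too little or too much underestimates capacity.
3. Load equal cell numbers into both chambers and record basal rates. Add inhibitor to one and vehicle to the other, and let the rates settle. Give both oligomycin, FCCP, and then rotenone with antimycin A. Slowly entering drugs such as metformin need 24 hours of preincubation.
4. Repeat with fresh cells for each dose. Clean the chambers thoroughly, since inhibitor carryover exaggerates potency.
5. Subtract each chamber's final rate from its FCCP rate, then divide treated by vehicle. Select the lowest dose with a ratio near zero. Basal rates are insufficient because they can vanish while uncoupling still reveals activity.
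6. Check stock solubility. A 20 µM treatment at 0.1% DMSO requires a 20 mM stock.
7. Grow parental and knockout cells with drug or vehicle for 72 hours, adding pyruvate and uridine to sustain the knockouts. For each genotype, percentage inhibition is 100 × (1 − treated fold growth / vehicle fold growth). Reject a dose that inhibits knockouts, however small it looks, since they lack the intended target.
8. Assay ATP synthesis in permeabilized parental cells. The drug should abolish it with pyruvate and malate but preserve it with succinate, which bypasses complex I.
9. Check for death. In supplemented high-glucose medium, expect slower growth with little apoptosis. Strong caspase activation suggests another target, although that inference may fail when nutrients are restricted.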